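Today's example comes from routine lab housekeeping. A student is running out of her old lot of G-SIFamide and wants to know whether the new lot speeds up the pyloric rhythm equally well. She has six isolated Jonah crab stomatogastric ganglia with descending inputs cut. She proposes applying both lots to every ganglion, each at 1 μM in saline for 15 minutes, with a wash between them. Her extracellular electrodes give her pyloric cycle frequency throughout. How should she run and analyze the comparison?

Notice that she is using 1 μM in saline and measuring pyloric frequency. Anyone who works with this peptide checks those details, because 1 μM in hemolymph, or 10 μM in saline, suppresses later gastric mill activation for hours. A gastric mill experiment under those conditions needs a separate ganglion for each treatment. Her treatment causes no detectable desensitization, and the pyloric response persists even after the stronger ones. She should go ahead with her paired design.

First, she randomly chooses three ganglia to receive the old lot first and gives the other three the new lot first. She lets each preparation settle for 30 minutes after the inputs are cut.

Second, she records 15 minutes of saline baseline and then 15 minutes in the first lot. She keeps solution handling identical and monitors temperature, since warming alone changes pyloric frequency.

Third, she superfuses saline for 60–90 minutes and confirms that frequency has settled near its starting value. That is a relevant recovery check here because it follows the very rhythm she is studying. If the frequency is still elevated, she washes longer.

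Fourth, she records a new baseline and applies the other lot in exactly the same way.

Fifth, she measures mean frequency over a matching window in every incubation, say the last five minutes. Each response is the frequency in peptide minus the frequency in the preceding baseline.

Finally, she subtracts the old-lot response from the new-lot response within each ganglion. She reports the mean of those six differences with a 95% confidence interval, which is the mean plus or minus 2.57 standard errors. The lots are interchangeable for this purpose if that interval lies within a tolerance she chose beforehand.

Splitting her ganglia into two groups of three would only add animal-to-animal variation. Here, each ganglion is its own best control.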